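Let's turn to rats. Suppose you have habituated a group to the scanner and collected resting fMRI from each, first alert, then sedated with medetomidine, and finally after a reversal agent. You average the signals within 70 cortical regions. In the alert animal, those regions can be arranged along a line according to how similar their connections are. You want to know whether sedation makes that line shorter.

That length is the principal gradient's range, the highest score minus the lowest in a diffusion embedding. Now consider what the customary settings do. At 10% density, each region keeps just seven connections. Normalized angle then turns cosine similarities of 0 and 0.5 into 0.5 and about 0.67. This combination can miss a real contraction, possibly because so much contrast has gone.

So write down a grid before you look. Make cosine at 10% your primary analysis, and cross both kernels with densities of 10%, 50% and 90%. Don't spend your afternoon on alpha. It makes little difference, and 0.5 will do.

Make sure no affinity graph falls into pieces, because that can inflate the range. If one does, use a higher density for every scan. Then compare states inside each cell of the grid and show us all the standardized effects. A null in the default cell alone settles nothing.

The grounds for this are modest and come from monkeys. In your rats, see whether the cells agree in direction and whether reversal restores the length.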